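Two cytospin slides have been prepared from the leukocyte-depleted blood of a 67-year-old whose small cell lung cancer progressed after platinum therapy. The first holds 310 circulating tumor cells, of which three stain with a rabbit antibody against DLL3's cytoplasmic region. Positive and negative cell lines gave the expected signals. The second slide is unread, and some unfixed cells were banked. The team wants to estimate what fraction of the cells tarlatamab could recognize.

The natural first move is to quote 3/310, about 1%, and read the second slide for precision. Consider, however, what produces a stained cell.

Let f be the fraction of cells displaying the extracellular site that tarlatamab binds. Let r be the fraction of those that also carry a detectable tail epitope. Ignoring background and purely internal protein, the stained fraction is s = f × r.

Equating s with f assumes that r is 1. If splicing alters the tail, r can approach zero while f stays high. More counting only refines s, and cell lines say nothing about this patient's r.

It follows that f needs its own measurement. Stain the banked cells, unpermeabilized, with a validated antibody matched to the drug's site. To investigate r, amplify and sequence the transcript's tail-encoding segment alongside the positive line. Extracellular staining with abnormal splicing favors a false negative, while negative stains with little transcript favor low expression.

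Meanwhile, report "cytoplasmic epitope not detected in 307 of 310 cells; drug binding undetermined". The mechanism rests on sparse evidence, and this workup awaits clinical validation.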